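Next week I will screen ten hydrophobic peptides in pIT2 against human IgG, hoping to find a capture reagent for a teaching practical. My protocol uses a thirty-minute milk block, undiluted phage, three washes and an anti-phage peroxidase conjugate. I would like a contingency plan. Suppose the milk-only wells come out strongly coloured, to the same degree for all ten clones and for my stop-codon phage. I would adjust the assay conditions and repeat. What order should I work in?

Adjusting the assay is the right response. The construct comes under suspicion when a hydrophobic peptide clone sticks to milk while non-displaying phage stay low. In that situation pIT2's 27-residue His/myc linker can contribute, as it does for one IgG-binding peptide, and moving to three alanines is worthwhile. Your stop-codon phage display neither peptide nor linker, yet would give just as much colour. That background needs an ordinary assay fix.

1. Test detection first. Run blocked wells with substrate alone, and others with conjugate and substrate but no phage. Colour in the first set points to bad substrate or contamination. Colour only in the second means you should titrate or replace the conjugate.
2. Reduce the phage dose. Titre the stocks and run tenfold dilutions of the control and two clones at matched virion numbers. Concentrated phage can give background whatever they display.
3. Improve the block. Fill the wells completely with fresh 2% milk in PBS and leave them for two hours at room temperature. Dilute the phage in blocker too. If this is insufficient, compare another blocker, such as BSA.
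4. Wash more thoroughly. Try six to ten washes with PBS containing 0.1% Tween 20, emptying the wells fully each time without letting them dry.
5. Choose conditions that bring the stop-codon phage close to the no-phage blank. Vary one factor at a time, and include a known IgG-binding phage if you have one, so that you can see whether real binding survives.
6. Repeat the full screen under those conditions, with each clone and the control in triplicate on IgG and blocker-only wells.

Do not rank or reject any peptide from a plate on which the negative control is strongly coloured. Leave all ten in standard pIT2, bring the control down, and take forward the clones that clearly prefer IgG on the repeat plate.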